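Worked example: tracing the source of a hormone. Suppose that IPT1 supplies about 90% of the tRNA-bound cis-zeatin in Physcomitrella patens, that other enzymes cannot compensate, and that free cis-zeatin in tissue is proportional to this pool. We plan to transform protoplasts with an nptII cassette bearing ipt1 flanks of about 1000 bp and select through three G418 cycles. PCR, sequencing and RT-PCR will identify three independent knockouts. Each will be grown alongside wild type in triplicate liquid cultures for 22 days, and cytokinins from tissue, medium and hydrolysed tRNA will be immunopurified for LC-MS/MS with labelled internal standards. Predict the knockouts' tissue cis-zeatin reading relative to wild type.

The knockouts should read about 10% of the wild-type tissue cis-zeatin level, a roughly tenfold fall, in all three lines.

The prediction follows from the supply route. Removing IPT1 removes about 90% of the tRNA-bound cis-zeatin, and because other enzymes cannot compensate, about 10% remains. Free cis-zeatin is proportional to that pool, so it falls by the same fraction. If wild type reads 100 units per gram, the knockouts should read about 10. Selection and 22 days of culture allow many cell divisions, so modified tRNA inherited from the original protoplast will have been diluted or degraded long before harvest.

Could the cassette also land elsewhere and change the hormone level by damaging another gene? Extra insertions can occur in this moss, even though flanks of about 1000 bp target efficiently, and confirming the IPT1 locus does not exclude them. To alter the prediction, however, an insertion would have to hit one of the few genes that strongly affect cis-zeatin levels, among tens of thousands. Random insertions would also differ between independent transformants, so such an accident would make one line stand apart from the other two. The chance of all three acquiring the same effect this way is negligible, and the planned comparison already covers it.

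The measurement should reflect the biological ratio well. Labelled standards added at extraction correct for losses during immunopurification and for ion suppression, while normalising to tissue mass allows for differences in growth. The hydrolysed tRNA provides a direct view of the proposed source, and its cis-zeatin content per unit of tRNA should also fall by about 90%.

Expect the three knockout means to cluster, within ordinary culture variation, around 0.1 times wild type.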